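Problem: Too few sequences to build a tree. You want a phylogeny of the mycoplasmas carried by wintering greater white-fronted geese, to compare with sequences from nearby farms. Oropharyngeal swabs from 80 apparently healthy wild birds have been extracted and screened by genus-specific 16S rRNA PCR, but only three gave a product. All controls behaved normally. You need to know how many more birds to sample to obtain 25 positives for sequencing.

Goose mycoplasmas are carried mainly in the cloaca, in healthy wild birds as well as farmed or sick ones. Throat swabs can miss around nine in ten detectable carriers, even with flawless PCR, so change the site before increasing numbers. Gently rotate a sterile synthetic swab against the cloacal wall, 1–2 cm inside the vent, and run the same assay. If half to three quarters test positive, roughly 35–50 birds should supply 25 positives. Evidence for those rates is limited, so swab both sites in your first birds, where permitted, and adjust.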